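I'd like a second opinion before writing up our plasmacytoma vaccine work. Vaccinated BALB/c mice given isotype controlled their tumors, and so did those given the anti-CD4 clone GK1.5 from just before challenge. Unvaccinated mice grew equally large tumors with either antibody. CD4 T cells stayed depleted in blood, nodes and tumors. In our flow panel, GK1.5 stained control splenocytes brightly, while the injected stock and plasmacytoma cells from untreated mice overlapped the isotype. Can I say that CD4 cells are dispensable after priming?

Yes, you can. Unchanged protection becomes ambiguous when a tumor carries the depletion target, because the antibody may attack it and make up for lost immunity. Your plasmacytoma does not bind GK1.5 either before injection or after growth in mice, so the ordinary reading holds.

For each antibody, subtract mean log tumor burden in vaccinated mice from that in unvaccinated mice. Report the difference between these two protection estimates with its confidence interval, and conclude that CD4 cells were not detectably required during challenge under these conditions.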